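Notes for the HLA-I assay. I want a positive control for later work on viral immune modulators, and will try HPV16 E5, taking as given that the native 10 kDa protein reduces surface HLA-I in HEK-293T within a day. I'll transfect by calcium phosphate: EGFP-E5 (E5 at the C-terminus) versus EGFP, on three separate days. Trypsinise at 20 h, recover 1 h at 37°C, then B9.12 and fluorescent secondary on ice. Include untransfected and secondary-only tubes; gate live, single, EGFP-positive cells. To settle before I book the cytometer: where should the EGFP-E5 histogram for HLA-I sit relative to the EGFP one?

If I imagine the two histograms overlapping despite good transfection and clean controls, my first suspect is the fusion itself. Green fluorescence tells me that EGFP has folded, but says nothing about whether E5 works, and my premise covers only the native protein. Could a 27 kDa tag disable a 10 kDa partner? Size alone is a poor guide. E5 acts largely through its hydrophobic segments in ER and Golgi membranes, while EGFP folds independently as a soluble domain outside the bilayer. Those segments should still direct membrane insertion, and the E5 C-terminus remains free. Some loss of potency is plausible, but erasing the effect would require most of this strongly expressed protein to be inactive, which seems unlikely.

Next I wonder whether harvesting could erase a real difference. Trypsin would have to strip most surface HLA-I, leaving me to measure only what returned. Folded HLA-I is fairly resistant to brief trypsinisation, however, and both samples get the same treatment. E5 also remains present during the recovery hour, so retained molecules should not suddenly escape. Staining on ice then largely stops trafficking.

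Finally, I could be misled by spillover, since free EGFP will probably be brighter than the fusion and could inflate the control's apparent HLA-I. Untransfected cells would not reveal that. With a far-red secondary, though, spillover should be negligible beside such an abundant antigen, and a secondary-only tube of EGFP-transfected cells would confirm it.

I expect the EGFP-E5 histogram to sit to the left of the EGFP one, with a lower median HLA-I signal. Because some pre-existing surface HLA-I will persist at 20 h, I expect a partial shift with overlapping distributions, still well above secondary-only staining and probably clearest in the greener cells. I would book the cytometer.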